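An enclosed recording chamber can erase a severe behavioural phenotype. Mutant shoals that hug the bottom of a tank in an open room can swim at normal depths once the tank is enclosed. Other mutants look normal in the open but crowd near the surface when enclosed. Wild types show no evident change, so well-behaved controls give no warning, and either setting alone misses real phenotypes. This happens in adult zebrafish neurexin mutants: enclosure reduces or hides bottom-dwelling in nrxn2 lines and brings out surface-dwelling in nrxn1 lines. Keep it in mind whenever you compare shoal depth between genotypes in one setting, especially if an oddity seen in home tanks vanishes during recording. Possibly shelter relieves anxiety in the bottom-dwellers, while the surface-dwellers process their surroundings abnormally, though altered responses to lighting could also explain both.

1. Test each line against wild types both exposed and enclosed, with the same tank and water depth. This catches phenotypes that one setting misses. Use fresh shoals or counterbalance the order.
2. For exposure, a workable arrangement is an uncovered, transparent tank in the middle of the room, under ceiling lights of about 400 lux, with a light panel 40 cm behind it for contrast. For enclosure, a covered chamber with black panels and constant overhead light works.
3. Film from the side. Shoals of ten, recorded for ten minutes after five minutes of acclimatisation, are workable. Score the top, middle and bottom thirds, because counting only the bottom can miss surface-dwelling.
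4. With shoals as replicates, check whether the gap between mutants and wild types changes between settings, starting with about four shoals per genotype in each. Report both results, and call depth normal only if the confidence intervals exclude a meaningful difference in both.

The effect holds across several alleles, but not throughout the gene family: nrxn3 shoals look normal either way. The single-fish novel tank test detects nrxn2 bottom-dwelling, but misses surface-dwelling in some nrxn1 lines. The effect is known for one gene family and one chamber design, which does not make other genes or enclosures safe. For a new line or enclosure, run both settings, and drop to one only after you have ruled out a meaningful change in the gap between genotypes.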